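Clean controls can succeed while real samples fail, because real samples bring interfering substances along.

In rapid Nanopore sequencing, adding extra DNA extract to reach a recommended mass can worsen the library. One kit's elution buffer reportedly hinders the preparation, possibly through its azide, so users cap the extract volume.

In another library method, an enzyme opens free hairpin adapters readily but barely cuts those in a finished ligation. An unidentified leftover probably inhibits it, and purifying first restores cutting. Both reactions seem sensitive to what arrives with their DNA.

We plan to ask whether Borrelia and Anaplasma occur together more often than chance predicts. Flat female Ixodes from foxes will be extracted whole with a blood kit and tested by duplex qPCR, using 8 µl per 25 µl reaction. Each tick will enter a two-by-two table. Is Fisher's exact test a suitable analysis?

The table trusts negatives from reactions rich in extract, where passengers can silence a target that is present.

| Role | Libraries | Ticks |
|---|---|---|
| Carrier | Eluate or ligation | Whole-tick extract |
| Vulnerable step | Enzyme treatment | Amplification |
| Loss | Usable molecules | Positive calls |

Losing both targets could manufacture an association, while losing one would hide coinfections. Fisher's test cannot repair either error.

Host-collected ticks, including flat ones, can yield kit-purified extracts that block one target entirely, without a warning Cq delay. Findings differ among laboratories, so test yours. Since these extracts are already purified, limit the volume, starting with duplicate 2 µl wells. Spike 40–50 negative fox-tick extracts with both targets at 2, 5 and 10 µl, and tally failures separately. Fill the table only with results from a volume at which neither spike ever fails.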